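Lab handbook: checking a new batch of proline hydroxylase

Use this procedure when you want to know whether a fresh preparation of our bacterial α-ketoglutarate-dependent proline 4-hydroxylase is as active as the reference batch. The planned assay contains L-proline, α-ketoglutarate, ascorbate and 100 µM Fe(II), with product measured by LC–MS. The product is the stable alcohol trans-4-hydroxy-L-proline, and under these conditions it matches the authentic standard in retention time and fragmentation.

Added iron calls for suspicion when a product might contain an O–O bond, as with NvfI, where supplementation replaces the endoperoxide with an isomer of equal mass. This hydroxylase makes a stable alcohol whose identity in the supplemented assay is confirmed by a standard, so the usual recipe applies.

1. Prepare the FeSO₄ stock fresh, because Fe(II) oxidises on standing in air.

2. Add it to 100 µM in every reaction, along with proline, α-ketoglutarate and ascorbate. Batches retain different amounts of metal, and supplementation keeps this from distorting the comparison.

3. Start the new and reference batches at equal protein concentrations, and include a blank without enzyme to reveal background signal.

4. Quench samples at several early times, so that you measure rates while product formation is still linear.

5. Quantify hydroxyproline against a calibration curve of the authentic compound in quenched assay mixture, which allows for ion suppression.

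6. Calculate the rate per milligram of protein, and accept or reject the new batch on its activity with the 100 µM iron included.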